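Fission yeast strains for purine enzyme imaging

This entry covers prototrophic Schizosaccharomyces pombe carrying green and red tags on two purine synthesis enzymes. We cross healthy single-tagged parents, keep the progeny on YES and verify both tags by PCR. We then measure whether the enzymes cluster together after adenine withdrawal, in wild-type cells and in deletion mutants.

Most people would check that the tags avoid known contacts. That cannot clear a pair: in budding yeast, separately tolerated C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine auxotrophy, although cleavage should leave Arg2's partner untagged.

1. Gather untagged, single-tagged and double-tagged strains for every genotype, because genotype can change which pair fails.
2. Spot washed tenfold dilutions from OD 0.5 on YES and on minimal medium with and without adenine, because YES conceals a requirement.
3. Retag and retest if only the double needs adenine, because supplementation repairs nothing.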